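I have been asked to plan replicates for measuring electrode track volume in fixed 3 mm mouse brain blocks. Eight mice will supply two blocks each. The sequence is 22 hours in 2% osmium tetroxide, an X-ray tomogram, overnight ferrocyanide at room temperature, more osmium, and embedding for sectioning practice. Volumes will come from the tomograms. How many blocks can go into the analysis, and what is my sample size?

Osmium reaching the middle is no worry, since 22 hours serves even a 4 mm punch. I do notice a long soak after staining, and a solution that lifts stain takes it first from the outside. Ferrocyanide can do that to osmium, and eventually crumble the surface, which could make a track look wider. Ordinarily I would need a validated protocol, or spare blocks for comparing edge and core at several durations.

To bias my volumes, though, the bath must precede the measurement, and the tomograms come before it. I will run the sequence as written, analyse all sixteen blocks, and average each pair to give eight independent values.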